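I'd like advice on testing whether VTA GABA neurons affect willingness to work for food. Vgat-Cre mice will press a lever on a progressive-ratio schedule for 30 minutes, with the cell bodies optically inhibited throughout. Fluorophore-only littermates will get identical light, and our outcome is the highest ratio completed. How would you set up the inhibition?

Heating is the usual objection, but your identically illuminated littermates control for it. I'm more concerned that your outcome is decided long after the manipulation starts. Living systems often respond less as a stimulus continues or recurs. In people, repeated film clips can keep changing reported mood while, for unknown reasons, losing much of their sway over decisions.

Your laser could likewise shine steadily while its influence on firing dwindles. The hardest ratios come last, when inhibition would be weakest, so you might falsely conclude that these neurons don't affect effort.

Use eNpHR3.0. In these cells it can keep working for 30 minutes, whereas eArch3.0, despite its large currents, can falter within the first. Inject about 0.5 µL of Cre-dependent AAV5 per side, wait at least four weeks, and deliver roughly 10 mW of continuous 561 nm light. The difference has no established cause and isn't consistent across labs, so run a full-length optrode pilot. Brief pulses only establish responsiveness. Compare light-on with light-off firing during similar behaviour, bin by bin, and proceed if late suppression is about as deep as early suppression.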